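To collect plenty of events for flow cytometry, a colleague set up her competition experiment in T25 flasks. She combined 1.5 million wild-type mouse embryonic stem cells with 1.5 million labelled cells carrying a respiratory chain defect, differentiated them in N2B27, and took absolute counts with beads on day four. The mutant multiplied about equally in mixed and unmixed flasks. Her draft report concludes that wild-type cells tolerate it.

The usual next move would be to add still more cells to increase the pressure. That is likely to protect the mutant further. Killing requires extracellular L-proline, which suppresses the ATF4 stress response sustaining defective cells, and her 120,000 cells/cm² may already have drained the supply. Her conclusion is therefore premature.

She should repeat with 250,000 cells of each type per flask, plus flasks at half and twice that number, matching unmixed controls by total count. All need daily, equal-volume changes of medium with about 0.2 mM proline. Excess proline can itself cause apoptosis.

On days three and four, she should divide mutant yield by mutant input and compute elimination as 1 − (mixed fold growth / unmixed fold growth). The working density is the one giving most elimination while controls stay healthy. Rescue after 48 hours without proline, beginning on day one, would support the mechanism.

Not every laboratory sees protection by crowding, so her own titration must decide. Assaying and replenishing proline in a dense flask would test the suspected depletion.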